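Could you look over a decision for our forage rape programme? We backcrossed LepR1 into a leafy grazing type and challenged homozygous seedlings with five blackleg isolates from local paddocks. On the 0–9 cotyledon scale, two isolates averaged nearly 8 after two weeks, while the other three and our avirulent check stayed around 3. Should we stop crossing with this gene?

Hold that decision. In canola, some genetic backgrounds express resistance so poorly that avirulent isolates produce large lesions, and your forage type might do likewise. Because the weakening differs between isolates, a good check cannot exclude it.

The evidence is thin, so test directly. Inoculate both isolates onto Topas and a Topas LepR1 line validated with several avirulent isolates and one virulent isolate. Require scores above 8 on Topas by day 14. Similar disease on both indicates virulence. Clear resistance on the LepR1 line indicates avirulence and points to your forage material. Until then, both isolates remain undetermined.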